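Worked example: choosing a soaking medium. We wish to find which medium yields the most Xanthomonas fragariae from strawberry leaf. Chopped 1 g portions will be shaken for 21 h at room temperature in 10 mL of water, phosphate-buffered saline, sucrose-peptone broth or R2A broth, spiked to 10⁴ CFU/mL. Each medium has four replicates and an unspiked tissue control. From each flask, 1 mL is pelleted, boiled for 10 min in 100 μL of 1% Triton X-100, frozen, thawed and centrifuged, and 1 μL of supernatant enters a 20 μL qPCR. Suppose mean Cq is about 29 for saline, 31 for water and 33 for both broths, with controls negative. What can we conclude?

Let's follow the spike through. One millilitre holds 10⁴ CFU, which ends up in 100 μL, so each reaction receives roughly 100 cells' worth of DNA if nothing grows or is lost. At good efficiency, your Cq gaps imply about fourfold less target from water and sixteenfold less from the broths.

In the flask, cells can multiply, die or stick to leaf pieces. X. fragariae grows slowly and could be outcompeted in broth, but cells that stop growing, and many that die, still carry their DNA into the pellet. To explain the broth result by numbers alone, you would need about four extra doublings in saline on leaf nutrients, or over 90% loss in broth, or some combination. That is possible, but not an obvious outcome.

Meanwhile, chopped strawberry leaf spends 21 hours releasing tannins, other phenolics and polysaccharides, and broth feeds the resident microbes. Pelleting discards most dissolved material, but it collects fine debris, precipitated phenolic complexes and microbial biomass. Boiling extracts these alongside the target, and nothing afterwards purifies the DNA. Some DNA may bind debris and leave in the last spin, while soluble inhibitors enter the reaction. The twentyfold dilution helps, but crude strawberry extracts can readily cost two to four cycles, and the burden will vary with the medium. Your unspiked controls would be negative either way.

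You can conclude that saline gives the strongest qPCR signal with this preparation, but not that it yields the most bacteria. Differential inhibition is a serious candidate for much of the gap. Add equal target DNA to each unspiked extract and to clean Triton solution, and compare Cq. Also dilute the spiked extracts fivefold, where a shift well below 2.3 cycles indicates inhibition. If you find it, purify the DNA before ranking the media. Confirm the choice on infected leaves, since spiked cells never had to escape the tissue.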